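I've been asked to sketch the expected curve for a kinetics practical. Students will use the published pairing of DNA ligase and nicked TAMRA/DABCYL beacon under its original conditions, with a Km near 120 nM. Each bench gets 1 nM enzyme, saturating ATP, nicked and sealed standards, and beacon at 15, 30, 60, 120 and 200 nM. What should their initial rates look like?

The substance being titrated also supplies the signal, so I should ask whether it gets concentrated enough to interfere with itself. That can turn a rising response into a falling one. This beacon does so above about 300 nM, possibly by quenching between molecules: fluorescence lags, and the ligase looks inhibited by its substrate.

But that requires wells above the ceiling, and ours end at 200 nM, within the range where this same pairing reports properly.

So I expect an ordinary Michaelis–Menten rise, at about 11, 20, 33, 50 and 63% of Vmax. I'll draw the curve still climbing at the last point. Students can convert their slopes using the difference between sealed and nicked standards, then fit all five concentrations as usual.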